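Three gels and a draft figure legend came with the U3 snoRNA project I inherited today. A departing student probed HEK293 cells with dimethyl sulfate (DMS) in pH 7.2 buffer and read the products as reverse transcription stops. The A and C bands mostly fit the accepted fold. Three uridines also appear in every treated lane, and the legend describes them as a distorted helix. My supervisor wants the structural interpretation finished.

I can't sign off on that helix until I know what those bases are. Pseudouridine is read as U during sequencing, yet seems to be a better DMS target, so modification could produce these bands without any distortion. That is a tentative relationship which other groups haven't uniformly found, and it needs checking here.

Once I've confirmed that the bands exceed untreated background, they stay visible under a distinct symbol. Cropping them would bury the lead. Only the modeling input will be restricted to A and C.

Next I'll consult published modification maps and take fresh RNA, without DMS, through labeling with the carbodiimide CMCT. Four hours in pH 10.4 carbonate at 37 °C should leave only pseudouridines labeled. Primer extension beside a mock reaction will locate them, although a strong natural stop would make a position unscorable.

Matching stops would change the legend to "probable accessible pseudouridines." A clean negative would leave an unusual environment in play, without proving distortion. For today, I'll write "possible pseudouridines, although local structure could also account for the reactivity."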